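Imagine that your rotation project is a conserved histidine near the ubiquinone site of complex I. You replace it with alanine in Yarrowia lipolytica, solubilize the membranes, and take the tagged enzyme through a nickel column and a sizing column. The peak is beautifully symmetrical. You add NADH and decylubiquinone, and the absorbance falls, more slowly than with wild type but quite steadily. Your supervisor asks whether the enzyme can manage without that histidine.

You cannot answer yet, because that trace does not tell you which enzyme consumed the NADH. This yeast also makes NDH2, an alternative dehydrogenase that can travel through both columns with complex I. Piericidin leaves it running, so a lifeless mutant can look both active and resistant. The amount changes from one preparation to another, and a no-enzyme control never sees it.

The remedy is to change the substrate to deamino-NADH, or dNADH. Complex I oxidizes it, and NDH2 hardly touches it.

At the bench, begin with an SDS gel of every preparation. Look for a stray band at roughly 60 kilodaltons, which mass spectrometry can identify. Then make up 20 mM Tris-HCl at pH 7.5 with 250 mM sucrose and 0.15% each of asolectin and CHAPS. At 32 °C, add enzyme to 0.5 µg/mL and decylubiquinone to 200 µM. Put 1 µM piericidin A in half the wells. Start with 200 µM dNADH, keeping ordinary NADH in neighboring wells for comparison.

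Follow A340 minus A380. Divide the magnitude of the slope per minute by 4.81 mM⁻¹ cm⁻¹, by the path in centimeters, and by the enzyme concentration in mg/mL. That gives you µmol/min/mg.

Now, how do you read it? Resistance seen only with NADH points to NDH2. A dNADH rate no higher than inhibited wild type, and unmoved by piericidin, is your background. An inhibited dNADH rate well above that might be real resistance, so titrate it instead of subtracting it.

And please settle this before normalizing. With a quarter of the usual complex I content, normalization makes background four times larger. State content separately, from 100 µM dNADH reducing 500 µM APAD⁺, at A400 minus A450 with a coefficient of 3.16 mM⁻¹ cm⁻¹. Include piericidin, and alamethicin for membranes.

Does inactivity prove your histidine is catalytic? No, you might have damaged cluster N2, and you need spectroscopy or a structure to check.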